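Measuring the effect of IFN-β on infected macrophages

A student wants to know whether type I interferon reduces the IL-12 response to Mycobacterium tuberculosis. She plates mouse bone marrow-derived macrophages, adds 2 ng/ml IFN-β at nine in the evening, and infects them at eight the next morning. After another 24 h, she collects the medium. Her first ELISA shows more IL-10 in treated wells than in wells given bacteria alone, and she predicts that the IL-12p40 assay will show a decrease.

Her eleven-hour pretreatment makes an increase more likely. IFN-β suppresses p40 and TNF-α when given 0–2 h before infection, but enhances them when given 8–12 h before. IL-10 goes up in both cases, so her first ELISA cannot predict the second. Early exposure may prime the cells, although that mechanism is unproven.

To establish the direction, she should treat parallel wells 12, 8, 4, 2 and 0 h ahead, handle any washout identically, and use common infection and harvest times. For each interval, she calculates R = treated infected concentration ÷ matched untreated infected concentration. A reversal requires R below one at 0 h and above one at longer intervals within the same experiment. Independent repeats locate the crossover, and IL-10, TNF-α and IL-1β should be measured alongside p40.

Removing the type I IFN receptor needs its own prediction: without added IFN-γ, it also lowers p40.

Support for the reversal is limited to narrow culture conditions, so other doses or cells need their own series. Extra p40 establishes neither bioactive IL-12p70 nor protection in animals.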